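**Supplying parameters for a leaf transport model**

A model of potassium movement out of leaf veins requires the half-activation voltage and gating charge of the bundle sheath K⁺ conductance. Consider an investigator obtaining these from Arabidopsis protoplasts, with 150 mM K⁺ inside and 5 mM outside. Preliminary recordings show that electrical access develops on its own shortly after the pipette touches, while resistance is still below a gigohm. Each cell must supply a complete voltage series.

The parameters depend first on keeping the cell alive. In protoplasts that open before sealing, the customary hold of −60 to −80 mV often produces a mounting inward current that ends the recording. Set the command to 0 mV before contact and leave it there until the current falls to a steady level, usually within ten minutes. Verify input resistance and access with small steps, since even bad seals look quiet near zero.

Brief negative excursions are tolerated. Deliver one-second steps from +120 to −160 mV in 20 mV decrements, each followed by a 30 ms ramp from +70 to −70 mV and a 20–30 second rest at 0 mV. Most of the AKT2-like conductance can be active at this hold, so leak subtraction would erase signal. Instead, divide each linear ramp's slope by membrane area and fit

G = G_b + (G_max − G_b)/(1 + exp[zF(V − V½)/RT]),

where V is the junction-corrected step voltage, G_b the background and G_max the plateau. The model takes V½ and z.

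The holding advice reflects one laboratory's experience with protamine-coated pipettes, so confirm it in pilot cells.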